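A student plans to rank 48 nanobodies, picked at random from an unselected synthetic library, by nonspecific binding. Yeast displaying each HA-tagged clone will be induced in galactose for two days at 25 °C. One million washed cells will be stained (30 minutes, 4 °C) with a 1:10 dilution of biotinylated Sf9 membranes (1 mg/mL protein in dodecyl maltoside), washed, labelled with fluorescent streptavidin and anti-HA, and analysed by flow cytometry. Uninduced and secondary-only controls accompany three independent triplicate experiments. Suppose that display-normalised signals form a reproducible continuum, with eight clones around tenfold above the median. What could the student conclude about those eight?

Let's start with what makes a cell bright. It has retained biotinylated material from a complex mixture of solubilised insect membrane proteins and associated lipids. We would like that to mean many weak, nonspecific contacts, but a nanobody that specifically recognised one abundant Sf9 component would also light up.

How often should we expect that? These clones were picked at random and have never been selected against insect material. Useful specific binders to a given antigen are very rare in a naive library, which is why we normally screen many millions of clones through several rounds. Even allowing for hundreds of reasonably abundant antigens and the avidity of display, we would be surprised by one among 48. To overturn the reading, we need it to explain most of eight. By contrast, random loops readily produce positively charged or hydrophobic patches, and these would give just the graded continuum we see.

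Could we instead be measuring display level or binding to the detection reagent? Normalising to HA deals with most of the first, and a tenfold difference is well beyond the likely residual error, provided that the eight have clear HA staining and elevated raw signals. The secondary-only controls reveal direct streptavidin binding, while uninduced cells show what the yeast wall retains. With those controls low, neither explanation accounts for the result.

So we can reasonably conclude that these eight are the most polyreactive nanobodies in the panel, and the student can rank them that way. The tenfold figure describes relative staining under these conditions, and we should not read it as a tenfold difference in affinity. Testing purified proteins against unrelated ligands such as DNA and insulin would extend the finding to the soluble format, but the ranking stands without it.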